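Brightfield analysis is meant to measure bacterial biofilm by finding dark objects. When viruses burst the cells, however, even mutants that make no biofilm matrix can clump, possibly pushed together by released polymers. The clumps score as biofilm and hide the defect.

Pollen software estimates viability by counting stained grains. Some genotypes carry stained blobs, probably expelled cytoplasm, which pass as extra living grains and inflate the percentage. Both programs credit the process of interest with anything of roughly the right shape.

**Exercise**

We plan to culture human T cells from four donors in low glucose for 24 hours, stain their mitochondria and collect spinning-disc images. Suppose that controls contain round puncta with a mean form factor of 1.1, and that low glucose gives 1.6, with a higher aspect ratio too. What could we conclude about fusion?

**Solution**

Both indices describe silhouettes, so they too will admit impostors. Fused tubules correspond to true biofilm or viable grains, and budding or touching mitochondria to clumps or blobs. A circle has the minimum form factor, 1. A rod three times longer than wide scores about 1.5, as does a circle touching a small bud, and both raise aspect ratio. We could therefore mistake division for fusion.

From a punctate start, form factor can rise during fragmentation, probably through budding. This can happen in macrophages, and is a suspicion to test in T cells. The impostors are real mitochondria, so don't filter them out. Measure the greatest diameter of 100–150 electron microscope profiles per condition, across donors, at 24 hours. Smaller profiles support fragmentation, while longer profiles with continuous tubules support elongation. Until then, conclude only "less circular".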